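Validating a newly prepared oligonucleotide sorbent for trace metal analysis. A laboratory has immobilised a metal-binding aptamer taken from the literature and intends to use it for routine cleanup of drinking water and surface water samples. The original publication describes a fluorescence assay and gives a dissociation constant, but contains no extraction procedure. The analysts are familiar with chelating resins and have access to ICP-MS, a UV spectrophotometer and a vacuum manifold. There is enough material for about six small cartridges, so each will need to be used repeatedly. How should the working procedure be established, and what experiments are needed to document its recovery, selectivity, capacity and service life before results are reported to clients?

Treat it as a chelating resin with very little capacity, and first prove that retention depends on the sequence. Reserve one cartridge, use two for development and validate three. Also make a control carrying scrambled DNA, or poly-T if the aptamer is guanine-rich.

In dilute or sensor buffers, DNA can retain divalent metals regardless of sequence, so screen media against the control and competing metals. For lead on Sepharose, start with 5 mM MgCl₂ at pH 6.0 and 4 °C, which probably masks nonspecific sites. Other systems may need another medium.

For 30 mg of sorbent, condition with 5 mL, load samples adjusted to that medium at 0.2 to 0.5 mL/min and wash with 5 mL. Release is slow, so elute at room temperature with three 250 µL portions of 1 mM EDTA, pausing seven minutes each. Dilute nitric acid also works, but depurinates DNA, so rebuffer immediately. Collect every fraction for ICP-MS while optimising pH, flow and washing.

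- For recovery, run both waters unspiked and at three spike levels in triplicate over several days, aiming for 80 to 120% and RSD below 15%. Include a certified reference water and at least seven procedural blanks for detection limits.
- For selectivity, add realistic calcium, magnesium, competing metals (including copper) and humic acid. Compare with bare support and control DNA, measuring every metal.
- For capacity, load to 10% breakthrough in real matrix and work below half that amount. Expect nanomoles, limited by the DNA coupled (estimated at 260 nm).
- For service life, cycle one cartridge with surface water, checking recovery and carryover every fifth run. Retire cartridges below 80% recovery.

Store them wet and refrigerated. If organic matter lowers recovery, UV digest samples first; if control DNA performs equally well in every medium, chelating resin is the better choice.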